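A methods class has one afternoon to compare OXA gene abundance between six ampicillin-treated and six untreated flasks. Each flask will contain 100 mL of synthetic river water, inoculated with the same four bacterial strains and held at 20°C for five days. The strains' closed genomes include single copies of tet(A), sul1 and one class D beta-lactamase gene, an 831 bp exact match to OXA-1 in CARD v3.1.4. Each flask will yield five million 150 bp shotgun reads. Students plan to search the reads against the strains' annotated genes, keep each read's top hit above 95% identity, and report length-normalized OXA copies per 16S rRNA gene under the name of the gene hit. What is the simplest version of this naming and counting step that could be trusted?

Could I be misled by naming a gene after a short read's top hit? Against all of CARD, easily, because 150 bases often cannot distinguish closely related OXA alleles. Here, though, the reference comes from closed genomes containing just one class D gene, already matched to OXA-1 over its full 831 bp. The reads only have to count a gene whose identity is known.

Could something else be counted as OXA-1? Neither tet(A), sul1 nor beta-lactamases of other classes should approach 95% identity across a read. Might ampicillin select a new variant within five days? Even if it did, one substitution leaves 149/150, or 99.3%, identity, so the read would still count.

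Do I need to worry about ties among 16S copies? Not if each read is counted once and all 16S hits are pooled, since the particular copy it lands on then makes no difference.

What if the strains carry different numbers of 16S genes? A change in community composition could then move the ratio, but it would still correctly describe OXA copies per 16S gene, which is the stated unit.

Will I have enough reads? Assuming genomes of about 5 Mb, a carrier supplying only 1% of the DNA would give roughly 50,000 × 831/5,000,000, or eight, OXA reads, and one supplying a quarter would give 25 times that, about 200. Only a rare carrier would make the counts noisy, and a more elaborate search would not fix that.

So what would I have the students do? I would keep their plan, and I am confident it will name and count the gene correctly. For each flask, they should keep one top hit per read above 95% identity, divide OXA reads by 831, divide that by pooled 16S reads per base of 16S gene length, and report OXA-1 copies per 16S rRNA gene.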